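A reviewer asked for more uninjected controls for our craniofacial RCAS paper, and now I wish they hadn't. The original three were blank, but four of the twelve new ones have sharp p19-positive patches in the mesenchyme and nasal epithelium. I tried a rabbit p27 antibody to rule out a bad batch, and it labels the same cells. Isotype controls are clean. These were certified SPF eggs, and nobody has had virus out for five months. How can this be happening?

This is almost certainly endogenous retroviral Gag. Nearly all chickens, SPF included, carry ev loci, and some make Gag without releasing virus. Expression varies within a flock, so three blanks can be chance, and patches can mimic infected clones. Both antibodies agree because p19 and p27 are co-expressed. Exogenous ALV or mixed-up specimens are less likely.

1. Stain adjacent sections for your vector's envelope subgroup (usually A or B, whereas ev loci are E), using a specific antiserum or gp85 in situ probe. Validate it on known infected tissue, with a secondary-only control for chicken antisera. Your patches should be negative.
2. If they're positive, PCR across a vector-insert junction on scraped sections to separate a mix-up or contamination from exogenous ALV. Gag PCR won't help, as nearly all embryos carry it.
3. Ask the supplier about flock changes and gs antigen status. Use ev-free line 0 eggs if available, or screen each flock by staining.

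For the paper, report all fifteen controls and remap infection in experimental embryos by envelope, insert-specific probe or tag antibody. Blank flockmates or a blank opposite side can't prove a Gag patch is RCAS.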